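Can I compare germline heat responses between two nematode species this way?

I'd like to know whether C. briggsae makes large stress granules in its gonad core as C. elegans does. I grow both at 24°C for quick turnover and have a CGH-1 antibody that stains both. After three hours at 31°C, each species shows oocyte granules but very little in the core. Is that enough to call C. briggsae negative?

No, because your C. elegans reference has failed too. In that species, development at 24°C almost eliminates large heat-induced core granules. Oocytes and heat-shock reporters go on responding, so neither shows that the core was able to.

Regrow both species with plenty of food at 20°C, starting from eggs. For C. elegans, take adults 18–20 hours past mid-L4, and match C. briggsae by developmental stage. Put sealed plates with bacteria in a 31°C bath for three hours, keep unheated controls, and fix promptly. Count cores with large, small or no granules, setting aside oocytes and the P granules around nuclei. About nine in ten heated C. elegans should show large ones before you interpret the other species.

I can't tell you that C. briggsae shares this sensitivity, since the evidence covers only C. elegans under one heat treatment. Find out by rearing it at both 20°C and 24°C. If it stays negative while the reference works, then vary the shock, as its threshold may differ.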